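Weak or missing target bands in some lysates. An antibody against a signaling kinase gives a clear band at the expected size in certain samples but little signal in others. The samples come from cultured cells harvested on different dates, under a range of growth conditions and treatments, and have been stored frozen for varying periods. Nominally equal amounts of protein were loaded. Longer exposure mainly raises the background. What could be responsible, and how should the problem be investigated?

The likeliest causes are unequal loading or transfer, differences in sample quality, and real regulation of the kinase. Check a total protein stain first. If the weak lanes are pale, repeat the protein assay with buffer-matched standards, while a pale patch crossing lanes points to transfer.

With even staining, sort the results by harvest date, storage time and treatment. Loss in older or repeatedly thawed samples, especially with smaller fragments, suggests degradation. Prepare fresh lysates with protease inhibitors and store single-use aliquots at −80°C. Loss confined to one harvest suggests poor extraction, which you can test by blotting the pellet or lysing directly in hot SDS buffer.

If the signal follows treatment, confluence or serum, the difference may be biological. For example, many hours with some ATP-competitive AKT or ERK inhibitors can lower the amount of the targeted kinase itself. Check whether the antibody is phosphospecific, since weak signal could then reflect an inactive pathway or missing phosphatase inhibitors. Even a total antibody can be affected by modification of its epitope, so confirm with one against another region.

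The quickest decisive experiment is to regrow one strong and one weak condition together, lyse them identically, and run 20 to 30 µg beside the old lysates. Include a dilution series of a strong sample, because a modest decrease can look like absence near the detection limit. A difference that persists in fresh samples is probably real, and qPCR and a time course are the next steps.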